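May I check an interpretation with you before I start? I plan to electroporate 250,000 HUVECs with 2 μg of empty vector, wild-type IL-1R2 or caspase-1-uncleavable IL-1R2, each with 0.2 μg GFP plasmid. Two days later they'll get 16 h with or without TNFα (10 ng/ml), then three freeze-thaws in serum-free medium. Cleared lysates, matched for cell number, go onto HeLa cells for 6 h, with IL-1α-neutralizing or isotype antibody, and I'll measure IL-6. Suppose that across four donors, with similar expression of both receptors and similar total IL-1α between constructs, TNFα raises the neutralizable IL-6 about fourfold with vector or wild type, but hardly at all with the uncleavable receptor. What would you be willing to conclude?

If this result were to mislead you, one place to look would be the electroporation, since every arm receives it. The pulse and cytosolic plasmid DNA can stress or prime HUVECs, altering IL-1α or caspase activity. However, your arms have the same DNA load and their own untreated baselines, and lysates are matched for cell number. To create this pattern, the stress would have to remove nearly the whole TNFα response with just one of two almost identical plasmids, while leaving receptor expression and total IL-1α similar. That is unlikely.

The step your controls can't see is the cleavage itself. The mutation might block another protease using the same site, such as caspase-5, and some cutting could occur after lysis. Either would leave the difference between constructs real, but would affect which enzyme you name and when you say it acts. The mutant could alternatively bind IL-1α more tightly, but it would need a substantial gain to suppress activity when equally expressed wild type does nothing. Resistance to cleavage is the simpler explanation.

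I would be willing to conclude that TNFα increases the bioactive IL-1α released from necrotic HUVECs, and that uncleavable IL-1R2 prevents this by restraining the cytokine's activity without reducing its abundance. Neutralization ties the IL-6 response to IL-1α, and the wild-type arm shows that extra receptor alone is insufficient. Together, these give good support to the model that TNFα triggers IL-1R2 cleavage at the caspase-1 site, freeing IL-1α to signal.

I would go ahead as planned. To state that caspase-1 itself is responsible, add a caspase-1 knockdown and blot for receptor cleavage in cells lysed directly into denaturing buffer. You would expect TNFα-dependent cleavage of wild type only, with knockdown reducing both that cleavage and the rise in activity.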